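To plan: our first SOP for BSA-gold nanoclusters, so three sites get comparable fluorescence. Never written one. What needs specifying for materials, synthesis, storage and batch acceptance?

I'll build the SOP around one recipe, shared reagent lots and a common reference batch, since raw fluorescence counts won't compare between instruments.

For materials, I need to specify BSA supplier, grade and lot, gold salt hydrate, water quality, stock ages and glassware cleaning. I'll name a BSA that is at least 98% pure and not defatted, by catalogue number. Lower purity can give dimmer clusters, and bound fatty acids modestly raise the quantum yield, so no site should substitute a fatty acid-free grade. Any new BSA lot gets a side-by-side trial.

My starting recipe is 5 mL of 10 mM HAuCl4 added to 5 mL of 50 mg/mL BSA, followed two minutes later by 0.5 mL of 1 M NaOH, then 12 hours at 37 °C. I should also fix the vessel, stirring speed, pH (about 12, by meter), dialysis cutoff and changes, final buffer and final volume.

Solutions will be sterile-filtered and kept dark at 4 °C, provisionally for a month, with freeze-dried reference aliquots at −20 °C.

For acceptance, I'll start with a clear brown solution, no absorbance band near 520 nm, an emission peak within 10 nm of the reference, and integrated emission per unit absorbance within 15% of it. Sample and reference get measured together, at the same temperature, exciting at 365 nm with absorbance below 0.1.

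Before fixing those limits, I'll have every site measure one shared sample, then make three batches using a common record sheet. That separates measurement differences from synthesis differences and shows where my wording is ambiguous.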